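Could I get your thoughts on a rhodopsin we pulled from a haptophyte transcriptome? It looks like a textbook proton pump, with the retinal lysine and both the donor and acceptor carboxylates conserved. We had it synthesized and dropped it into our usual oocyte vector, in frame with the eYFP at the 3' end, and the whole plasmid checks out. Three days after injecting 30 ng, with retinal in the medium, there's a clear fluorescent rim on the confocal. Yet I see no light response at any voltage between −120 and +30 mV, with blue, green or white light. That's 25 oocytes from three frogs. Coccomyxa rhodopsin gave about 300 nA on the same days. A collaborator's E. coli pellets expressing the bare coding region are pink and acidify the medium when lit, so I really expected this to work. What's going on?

I'd suspect the eYFP fusion first. The protein that pumps in E. coli is untagged, and although many rhodopsins tolerate a C-terminal fusion, even a small epitope there can silence some. Fluorescence only shows that the eYFP has folded.

A close second is that the protein never reaches the plasma membrane, which could keep an untagged version silent too. ER just beneath the surface can also give a convincing rim, and some algal rhodopsins normally live in internal membranes. Less likely, it arrives but folds or turns over poorly in oocytes. Your Coccomyxa control clears the rig and retinal, and a pink pigment should respond to green light.

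Next, inject three constructs side by side: the bare coding region with its stop codon restored, the current fusion, and a redesigned fusion. For that, join, in order, residues 1 to 105 of the rat gastric H+/K+-ATPase β-subunit, the first ten residues of Coccomyxa rhodopsin, your rhodopsin minus any predicted N-terminal targeting peptide, the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 ER export signal. The leader aids delivery, and the trafficking signal may also act as a spacer, though this design won't suit every pump. Use 30 ng and 1 to 10 µM all-trans retinal, and record on days three to five, averaging repeated bright green flashes to catch small currents. Meanwhile, ask your collaborator to test your exact fusion in E. coli.

If only the untagged protein works, use that or co-express eYFP separately. If the redesign rescues it, delivery, spacing or both were probably responsible. If all are silent, check surface biotinylation with an intracellular protein as a control, and try the leader without eYFP. Failing that, try HEK cells or characterize the untagged protein in E. coli or proteoliposomes.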